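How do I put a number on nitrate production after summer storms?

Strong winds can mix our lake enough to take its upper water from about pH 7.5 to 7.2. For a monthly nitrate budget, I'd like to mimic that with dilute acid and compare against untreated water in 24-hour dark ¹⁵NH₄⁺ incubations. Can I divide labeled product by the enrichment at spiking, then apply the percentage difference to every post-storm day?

Before applying any percentage, measure ammonium concentration and ¹⁵N fraction at spiking and at the final sampling, in both acidified and untreated bottles.

Your calculation requires the enrichment to stay put. Organisms can release unlabeled ammonium all day, so that each unit oxidized carries less tracer. If that dilution is stronger in one treatment, you get an apparent slowdown, however small your error bars are.

Your pH step is also one where methods are known to conflict in a lake whose ammonia oxidizers are mostly bacteria. There, the starting-enrichment calculation gives a 10–15% reduction and ¹⁵NO₂⁻ isotope dilution gives none. Unequal dilution is only a candidate explanation, so let your own measurements decide whether it matters for you.

I would begin by averaging each treatment's first and last fractions and trying this:

Corrected rate = original rate × starting fraction / average fraction.

If the gap goes away, use the corrected rates and don't describe the acid as inhibitory. If it holds, something besides dilution is responsible, and you should go back for fresh water to confirm it.

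If nobody can run ammonium isotopes for you, paired bottles work at about 0.5 µM per day, although you shouldn't count on them at a few nanomolar per day.

1. For each treatment, add 1 µM ¹⁵NH₄⁺ and 1 µM unlabeled nitrite to one set.
2. Add 1 µM ¹⁵NO₂⁻ and 1 µM unlabeled ammonium to a matching set.
3. Sample near 0, 5, 17 and 30 hours for nitrite and nitrate concentrations and ¹⁵N fractions.
4. Compare the acid effect between methods. Two decreases support it, whereas a split result must be reported as unresolved, since the nitrite method has no proven edge in accuracy.

Keep a 10–15% storm reduction out of your final budget until it has passed one of these two routes.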